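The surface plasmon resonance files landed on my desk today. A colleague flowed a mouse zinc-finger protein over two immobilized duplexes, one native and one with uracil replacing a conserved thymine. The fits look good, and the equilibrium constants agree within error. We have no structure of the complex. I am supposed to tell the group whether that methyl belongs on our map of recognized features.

The sensor reports how much protein binds, but it will not show me local DNA shape. If the uracil complex rearranges and makes up the lost energy, I could get matching constants despite real recognition. That explanation rests on little evidence, so I need to test it here.

I will put T:A, U:A, C:G and 5-methyl-C:G versions, each about 60 base pairs, on the chip and collect replicate affinities. At 25 °C, my two estimates in kcal/mol are 0.59 ln[Kd(U)/Kd(T)] and 0.59 ln[Kd(C)/Kd(5-methyl-C)].

Away from the instrument, I need DNase I footprints of singly end-labeled T, U and methylcytosine duplexes, with no protein and with saturating protein. The free lanes will show what the substitution does by itself. Any further difference in the bound uracil lane would disqualify its Kd as a measure of the native methyl contribution.

If methylation rescues cytosine and the footprint looks normal, I will mark recognition as supported, possibly through DNA shape. Two null comparisons with specific binding and matching footprints would make an important contact unlikely.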